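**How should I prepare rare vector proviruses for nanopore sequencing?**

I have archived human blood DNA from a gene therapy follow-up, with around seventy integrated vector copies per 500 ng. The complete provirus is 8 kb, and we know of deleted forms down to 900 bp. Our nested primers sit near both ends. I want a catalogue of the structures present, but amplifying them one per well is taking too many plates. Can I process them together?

Yes. Break the main PCR into four rounds of ten cycles, and expect bands up to full length.

You might calculate (1.9/1.5)^40 and conclude that short products must win ten-thousandfold. Those gains are guesses, and compounding them badly overstates the bias of this schedule. Fresh reagents and removal of primer artifacts probably help, although the mechanism is unproven.

1. Give six separate 500 ng aliquots six LongAmp cycles with outer primers, followed by 1.0× beads.
2. Use two cycles with nested primers to add unique molecular identifiers and universal tails. Purify with 0.9× beads.
3. Amplify everything with universal primers for ten cycles, with ten-minute extensions at 65°C.
4. Purify with 1.0× beads, elute in 30 µl, and seed fresh mix with 10 µl. Continue through round four.
5. Sequence to about 15 reads per identifier pair, drop chimeras, and merge similar-length consensuses above 99.5% identity. Keep your length filter below 900 bp.

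Expect to recover a little over a tenth of the copies, with imperfect proportions. Fractionate only if long forms seen in your single-copy wells are missing.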